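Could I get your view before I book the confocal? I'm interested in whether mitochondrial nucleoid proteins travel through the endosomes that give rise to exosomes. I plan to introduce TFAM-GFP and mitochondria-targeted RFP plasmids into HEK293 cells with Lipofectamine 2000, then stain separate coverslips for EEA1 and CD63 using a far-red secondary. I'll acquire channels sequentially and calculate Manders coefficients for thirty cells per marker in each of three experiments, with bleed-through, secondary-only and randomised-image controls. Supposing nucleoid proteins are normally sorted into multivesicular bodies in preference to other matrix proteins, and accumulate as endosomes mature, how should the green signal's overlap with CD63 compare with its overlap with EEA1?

The amounts involved will shape what you see. A cell has roughly several hundred to a thousand nucleoids, and probably only a few percent or less of its TFAM would be in endosomes at once. Cargo passes through early endosomes in roughly five to fifteen minutes but can remain in late compartments for an hour or more. That favours accumulation with CD63, although most green will remain mitochondrial.

I did wonder whether excess TFAM-GFP could reach endosomes by a route the native protein never takes. Transient expression can raise levels severalfold, and brightly expressing cells may have disturbed nucleoids and increased mitochondrial turnover. However, with its N-terminal targeting sequence intact, the fusion should be imported efficiently, and unbound TFAM is largely degraded within the matrix by Lon. To reverse your comparison, the surplus would have to collect preferentially in early endosomes, which is unlikely. It could inflate the CD63 overlap, so use modestly expressing cells with punctate nucleoids. Bulk mitochondrial disposal would also bring your red marker along.

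Loss of GFP signal is the other consideration. Its pKa is about 6, so it dims considerably at a late endosomal pH of about 5.5. That quenching is largely reversible, though, and your fixed, permeabilised cells will be in neutral buffer. Proteolysis will remove some signal in lysosomes, but cargo inside intraluminal vesicles is protected until those membranes break down. RFP survives lysosomes better, so red-only puncta would not refute selective sorting.

On your supposition, green should overlap more with CD63 than with EEA1. Use the Manders coefficient for the fraction of green within each marker, and expect both values to be small, with CD63 further above its randomised control. Preferential sorting should also show as CD63 puncta with a higher green-to-red ratio than the same cell's mitochondria. I would book the confocal.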